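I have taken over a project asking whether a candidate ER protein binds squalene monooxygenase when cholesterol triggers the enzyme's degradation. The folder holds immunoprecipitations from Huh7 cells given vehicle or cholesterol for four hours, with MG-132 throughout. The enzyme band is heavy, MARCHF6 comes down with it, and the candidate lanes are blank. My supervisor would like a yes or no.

Blots like these arise when someone blocks the proteasome to save a vanishing bait. That can improve my controls while weakening another real interaction, so I cannot answer no yet. The precedent, reduced UBIAD1 binding to HMG CoA reductase, is thinly supported, so I will test directly.

I will select a short cholesterol pulse from an inhibitor-free time course and use extra dishes if bait runs low. Then I will run vehicle and cholesterol, each with and without MG-132, in parallel, dividing background-corrected candidate signal by precipitated enzyme. Meanwhile, binding is only undetected under proteasome inhibition.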